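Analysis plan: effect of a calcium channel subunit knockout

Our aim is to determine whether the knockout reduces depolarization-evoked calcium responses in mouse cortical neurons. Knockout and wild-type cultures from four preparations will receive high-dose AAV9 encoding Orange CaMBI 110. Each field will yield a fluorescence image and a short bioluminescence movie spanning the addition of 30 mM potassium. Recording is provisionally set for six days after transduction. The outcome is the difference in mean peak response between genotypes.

Timing. Recording will move to day 4, with staggered transductions as backups. By day 5, heavily expressed CaMBI can have aggregated extensively into fluorescent puncta, leaving cells barely luminescent and unresponsive. On day 6, unequal aggregation could mimic a genotype effect, and aggregation in both groups could conceal one.

Because support for this window is limited, we will score puncta in both genotypes daily from day 3 and confirm a potassium response in sister dishes. Dim cultures will get an extra day only if their fluorescence is diffuse. Largely punctate cultures will be replaced, and the replacements imaged earlier.

Eligibility. A scorer blind to genotype and traces will exclude punctate cells using high-magnification fluorescence. We will report excluded fractions by genotype.

Outcome. Each cell's background-subtracted luminescence, L(t), will be fitted over unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with initial level B₀, plateau P and decay rate k. This accounts for substrate consumption. Peak values of L(t)/B(t) − 1 will be averaged by genotype within each preparation, and preparations will serve as replicates.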